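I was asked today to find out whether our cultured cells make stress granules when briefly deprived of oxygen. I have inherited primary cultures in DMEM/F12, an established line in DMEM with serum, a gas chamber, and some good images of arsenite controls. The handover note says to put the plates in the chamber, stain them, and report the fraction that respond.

If I gas these plates as they are, I won't be able to interpret a blank. Sodium pyruvate can block hypoxic granules, and DMEM/F12 has about 0.5 mM. Our DMEM may have 1 mM, so I'll read the label. The arsenite images only vouch for the staining.

An hour beforehand, then, I'll rinse everything, normoxic controls included, into pyruvate-free high-glucose DMEM with glutamine. The established line can keep its 10% serum. I'll take off half the liquid just before flushing for ten minutes to get below 1% oxygen. Primary cells get one hour and the line gets two, with a reflush halfway. Fixative must be ready, since granules disappear within 15–30 minutes in air. I'll score foci containing both TIAR and G3BP2 in at least 100 cells per condition, in triplicate.

The evidence for this effect is narrow, so first I'll pilot growth medium, pyruvate-free medium, and that medium plus 1 mM pyruvate, at both oxygen levels. The add-back will distinguish losing pyruvate from losing supplements.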